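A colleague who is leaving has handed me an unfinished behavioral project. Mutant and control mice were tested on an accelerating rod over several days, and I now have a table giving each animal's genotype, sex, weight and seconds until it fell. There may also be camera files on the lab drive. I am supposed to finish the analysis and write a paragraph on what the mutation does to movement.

My first task is to find those camera files. Each number in the table may blend keeping up with the rod and hanging on while it spins, and a genotype could change either.

With footage, I can extract the first full passive turn, the end time and the number of turns, marking timeouts and trials without turns. Everything before the first turn counts as walking, as does an entire trial with none. Subtraction gives the remainder. I must keep that remainder, because the phenotype could lie mostly there.

Each duration and the turn count then gets a genotype-by-sex analysis with repeated trials. If mutants lose their seconds during walking, coordination is a reasonable explanation. If they lose them afterward and turn less, I should consider grip, body weight or willingness to hold on. I would still check whether the walking confidence interval allows an important deficit.

Should turns prove very rare, the table is sufficient. Without footage, I can describe earlier falls only as reduced rotarod performance, stating that coordination, grip and motivation cannot be separated.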